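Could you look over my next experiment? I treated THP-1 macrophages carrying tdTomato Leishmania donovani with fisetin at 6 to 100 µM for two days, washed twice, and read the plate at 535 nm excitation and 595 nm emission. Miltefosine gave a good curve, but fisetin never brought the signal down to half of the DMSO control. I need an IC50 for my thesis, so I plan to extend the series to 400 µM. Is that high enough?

In macrophage cultures, flavonol aglycones like fisetin can add red signal of their own at tens of micromolar, even after washing and blank subtraction. Higher doses could therefore hide more inhibition, and your miltefosine curve cannot exclude this.

Repeat your present range on chamber slides and get the IC50 from counts. Fix, stain with Giemsa, and count amastigotes under oil in 200–500 macrophages per culture. Multiply the percentage infected by the mean amastigotes per infected cell to get an index. Then fit 100 × (1 − treated index/vehicle index) against dose by nonlinear regression.

Run a parallel plate that includes washed, uninfected macrophages at every dose, because thresholds are poorly established across instruments. Exclude doses where their background exceeds vehicle variation or infected wells brighten with dose. Fit the remaining background-corrected readings only if they bracket 50% inhibition. Miltefosine should agree between slides and plate.

Finally, measure THP-1 toxicity over the same two days. If CC50/IC50 is around one or less, the parasite loss may reflect injured host cells.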